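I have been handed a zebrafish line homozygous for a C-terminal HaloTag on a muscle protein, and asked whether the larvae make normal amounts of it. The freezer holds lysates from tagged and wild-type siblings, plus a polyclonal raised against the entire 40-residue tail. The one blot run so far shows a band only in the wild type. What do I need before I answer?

My first thought is that the whole tail is still there, so a polyclonal should bind it in SDS. But a serum against so short a stretch may recognise little besides the free end, which the tag has abolished. Boiling won't bring that back. I don't know how common this is, so I need to test this serum. I'll probe a duplicate blot with an N-terminal antibody and look at native size plus tag. A band there would mean the tail serum misses the fusion. Until something detects it, I can only write "expression unconfirmed".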